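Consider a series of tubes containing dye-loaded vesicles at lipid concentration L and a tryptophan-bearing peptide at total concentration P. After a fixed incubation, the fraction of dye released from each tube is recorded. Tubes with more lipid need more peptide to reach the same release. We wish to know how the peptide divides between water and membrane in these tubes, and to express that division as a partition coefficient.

A coefficient taken straight from the release data can substantially overstate binding, as its underlying assumptions help to show.

Let F be free peptide and x be bound peptide per lipid. Conservation requires P = F + xL. Define K = xW/F, with water concentration W = 55.3 M at 37°C. Eliminating F gives

P = x(L + W/K).

Applying this line to equal-release doses assumes that equal release means equal x and that K is constant. Linearity proves neither. Release is an irreversible outcome of several steps, which may be why this apparent K can be severalfold above the spectroscopic one. The evidence is slender, so test the difference yourself.

The bound fraction is KL/(W + KL). At 200 µM lipid, a hypothetical K of 50,000 gives 15%, whereas 250,000 gives 47%. Only when L greatly exceeds W/K does the distinction fade, as x approaches P/L.

Measuring F removes both assumptions. Recreate the undiluted tubes without dye, preserving buffer, temperature and time. Equilibration can require an hour. Stir, excite at 280 nm, and subtract vesicle blanks from the full spectra. Because the two populations emit additively,

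I(λ) = A·f(λ) + B·b(λ),

where f and b are log-normal bands of unit height.

Peptide in buffer at known concentration C defines the position of f, near 355 nm, its width, and an amplitude A₀. Holding f fixed, fit A, B, and the position and width of b. Free emission scales with concentration, so

F = CA/A₀, x = (P − F)/L, and K = xW/F.

B appears nowhere in these results, so no fully bound reference is needed. Separation does require b to be blue-shifted, to around 330–335 nm on burial. Verify that 0 ≤ x ≤ P/L, and check for aggregation by dynamic light scattering.

Nothing here forces K to be constant. It can vary non-monotonically with P and L, so measure across both and interpolate.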